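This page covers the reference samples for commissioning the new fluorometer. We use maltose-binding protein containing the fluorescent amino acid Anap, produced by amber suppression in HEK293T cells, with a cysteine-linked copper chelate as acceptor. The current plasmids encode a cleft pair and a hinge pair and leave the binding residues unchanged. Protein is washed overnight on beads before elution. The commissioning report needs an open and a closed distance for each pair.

A report that calls the washed protein open will probably list the closed distance twice, missing a motion of several ångströms. Wild-type MBP from these cells can stay shut through washing and ion exchange, apparently around a cellular ligand. This is sparsely documented, so test your batch with maltose and keep it if it switches fully. Otherwise, follow these steps.

1. Put W340A into both plasmids. The weakened pocket lets you recover open protein, which extra washing may never do.
2. Titrate maltose and use about 10 mM for closure. The mutant's Kd is near 280 µM, so 1 mM leaves about a fifth unbound.
3. Record Anap fluorescence with and without copper in each state. Normalize that ratio to a cysteine-free control to remove background quenching, and subtract it from 1 to obtain E.
4. Require saturable, opposite changes of about the expected size in the two pairs, because these justify the open assignment.
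5. Fit mean distances by averaging 1/[1 + (r/R₀)⁶] over a Gaussian, since heterogeneity compresses apparent movements. Assume 8 Å full width at half maximum and check 6–9 Å.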